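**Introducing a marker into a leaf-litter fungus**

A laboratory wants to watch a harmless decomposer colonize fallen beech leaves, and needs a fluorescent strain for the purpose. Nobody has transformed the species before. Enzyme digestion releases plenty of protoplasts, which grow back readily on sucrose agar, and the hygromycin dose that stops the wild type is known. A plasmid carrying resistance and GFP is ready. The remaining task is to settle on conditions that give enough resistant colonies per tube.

The usual approach is to borrow a sorbitol buffer, or to use whichever sugar gives the best regeneration. Either choice can fail almost completely, because regrowth does not measure transformation. The sugar present during DNA and PEG treatment can change the yield by tens of times. In Ilyonectria, mannitol can work where sorbitol and sucrose give next to nothing, for reasons unknown.

Choose the sugar by counting transformants. Vary PEG at the same time, since the wrong concentration can make every sugar look useless.

1. Prepare three STC buffers. Each contains, per 100 mL, 0.735 g CaCl₂·2H₂O, 5 mL of 1 M Tris-HCl (pH 8.0), and 20 g of mannitol, sorbitol or sucrose. Mannitol is close to saturation but usable, so warm it to dissolve and watch for crystals.
2. Make 20%, 40% and 60% PEG4000 in each buffer.
3. Suspend portions of one protoplast batch in each STC at 2 × 10⁷/mL, allowing three tubes for each of the nine combinations. Add controls without DNA.
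4. Mix 200 µL of suspension with 10 µg plasmid and leave on ice for 30 minutes. Slowly add 1 mL of the matching PEG solution and wait another 30 minutes.
5. Recover all samples overnight in one osmotically supported medium, and embed them in one selective agar.
6. Adopt the combination with the most transformants, confirming them against the wild type by PCR and fluorescence after six subcultures.

Plating medium is a separate choice, and sucrose may still serve well there.

Equal weights do not give equal molarities: these buffers hold 0.58 M sucrose but 1.10 M mannitol or sorbitol, so include an equimolar comparison. The evidence for mannitol is narrow, and many fungi transform well in the other two. For this decomposer, it is a candidate that the screen must judge.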